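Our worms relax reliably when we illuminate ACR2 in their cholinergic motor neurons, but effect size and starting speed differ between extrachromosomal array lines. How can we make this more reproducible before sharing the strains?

Move to an integrated transgene, ideally single copy. Arrays differ in copy number and are lost mosaically, which readily explains the variable effect. Different starting speeds suggest expression burden, co-injection marker effects or activation by your viewing light.

I'd insert the same promoter and tagged opsin at a defined site by MosSCI or CRISPR, keep two independent insertions, and outcross them about four times. GtACR2 has large currents, so one copy may well suffice. If it is too weak, integrate your healthiest array and outcross six times.

- To explain the baseline differences, compare each line with its array-negative siblings, with and without retinal, under red or infrared light. Slowing only with retinal suggests stray activation, while slowing regardless points to the array.
- Standardise the animals by using day-one adults raised in darkness on fresh OP50 with a fixed retinal concentration, typically 100 µM.
- Measure irradiance at the agar and run a 470 nm dose series. Choose the lowest saturating intensity and pulses of a few seconds, since blue light itself provokes escape.
- Allow a fixed settling time after transfer, then report absolute speed and body length relative to each worm's baseline, using about 20 worms on each of three days.

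Freeze the strains early and send the protocol with them. Write GtACR2 in the genotype, because acr-2 is also a native gene in these neurons.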